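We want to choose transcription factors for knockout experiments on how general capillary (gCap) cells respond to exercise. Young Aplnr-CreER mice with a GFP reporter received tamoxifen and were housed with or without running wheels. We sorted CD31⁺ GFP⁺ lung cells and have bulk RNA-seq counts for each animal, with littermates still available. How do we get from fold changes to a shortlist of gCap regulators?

Begin with how a cell reaches the tube. GFP records Cre activity, which occurs mostly in gCap cells but also in arteries and veins, including large ones. Expect about 4% of labeled cells to lie in those vessels. Imaging may miss the smallest branches, and the share after sorting is unmeasured.

Sequencing pools all these cells, so a gene's measured abundance is

M = (1 − a − v)G + aA + vV,

where G, A and V are its abundances in gCap, arterial and venous cells, and a and v are the arterial and venous shares of the RNA.

Ignore arteries for a moment. If V = G, then M = G whatever the value of v. This is why Gpihbp1, which labeled venules share with capillaries, cannot establish purity.

If instead G is near zero, M ≈ vV. Doubling the venous share then doubles the signal without any cell changing its expression, and a venous transcription factor could top your shortlist.

To make M approach G, you must shrink a and v:

1. In the littermates, define a parent gate of live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets.
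2. Lower v by excluding CD157⁺ cells, and lower both terms by keeping Kit-high cells. Both stains are candidates that need validation.
3. Place boundaries with fluorescence-minus-one controls, then collect parent, retained and rejected fractions.
4. Measure venous Slc6a2, Amigo2 and Bst1, arterial Gja5, and gCap Aplnr and Kit. The decisive evidence is depletion of Slc6a2, Amigo2 and Gja5, because Bst1 and Kit encode the proteins you sorted on.
5. Tighten until depletion levels off or yield becomes limiting.

Shortlist factors whose exercise response persists in the validated fraction. If the stains fail to separate the cells, identify gCap cells by single-cell sequencing. Until then, your fold changes describe gCap-enriched endothelium.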